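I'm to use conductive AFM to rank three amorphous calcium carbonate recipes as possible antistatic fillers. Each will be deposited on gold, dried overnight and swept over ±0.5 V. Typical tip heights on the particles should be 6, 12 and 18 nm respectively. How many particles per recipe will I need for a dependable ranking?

Changing the recipe also changes the distance between my electrodes. If some current crosses that distance regardless of what fills it, geometry will pass for a material property, and replication will only make the error more precise.

Leakage from tip to substrate can reach about 20 nm, well past tunnelling range, for reasons nobody has established. My smallest particles might win simply by being smallest. Some labs see almost nothing beyond a few nanometres, so I have to test our instrument.

Before choosing a number, I'll measure vaterite and gold particles across these heights under identical conditions, and plot near-zero-bias slope against measured tip height. Only points above the height where vaterite sinks into the noise and gold remains high will count as replicates, and I'll compare recipes only qualitatively and at matched heights, since thickness itself affects the slope. A recipe with no such points stays unranked until I can compare thicker, continuous pieces of all three.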